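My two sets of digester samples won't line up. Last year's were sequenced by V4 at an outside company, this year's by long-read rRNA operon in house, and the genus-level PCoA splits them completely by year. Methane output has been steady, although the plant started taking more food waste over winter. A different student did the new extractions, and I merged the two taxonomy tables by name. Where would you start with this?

I'd start with the merged table, then rerun some of last year's DNA with this year's method. The split is probably mostly technical, but year, method and extractor all changed together, so batch correction can't separate them from a food waste effect.

1. Check the names first. Different databases rename and split genera, so look for abundant taxa found in only one year. Trim the long reads to V4, classify both sets with the same classifier and database, and compare at equal depth.
2. Look for primer bias, which trimming won't remove. Many operon primers miss methanogens, and organisms with unlinked rRNA genes drop out. Even abundant bacterial genera can read zero, inflating the rest, so don't take this year's zeros as losses. Not every workflow does this, so check yours with a mock community. Compare bacteria alone, then run six to eight DNA extracts from each year together by V4 and see whether the missing genera return.
3. Compare the extraction protocols. Gentler lysis would reduce tough-walled groups such as Firmicutes. If you have frozen sludge, have one person re-extract both years with the same bead beating.
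4. Consider real change last. Food waste can shift the community while methane stays steady. If the split survives identical processing, compare it with feed records, ammonia and volatile fatty acids.

For a single time series, sending this year's samples for the original V4 protocol is usually simplest. If no old material remains, that also measures the method effect. Until then, analyse trends within each year separately.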